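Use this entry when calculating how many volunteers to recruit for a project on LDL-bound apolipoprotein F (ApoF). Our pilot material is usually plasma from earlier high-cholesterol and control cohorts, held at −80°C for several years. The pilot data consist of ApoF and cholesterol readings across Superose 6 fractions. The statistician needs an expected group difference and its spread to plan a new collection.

1. **Identify three ApoF peaks, separated at the valleys.** Use cholesterol to find LDL and size standards to find 470 and 96 kDa. The last contains ApoF shed from LDL during storage.
2. **Total concentration times fraction volume for each.** Together they should come within about 10% of the ApoF loaded, which rules out major losses.
3. **Combine the LDL and 96 kDa totals, then divide by the plasma volume injected.** This is the decisive step. Old LDL retains so little ApoF that its peak alone could suggest a negligible effect and badly distort the recruitment target.
4. **Keep the 470 kDa total out.** This HDL-associated pool appears stable and does not belong to LDL.
5. **Estimate the difference from groups with matched storage times.** Otherwise, sample age may be confused with biology. Count any donor pool as one replicate, and remember that pools understate variation between people.
6. **Request sample sizes for a range of effects and spreads.** These values are reconstructions with limited validation. Check them against a few fresh samples, which need no correction.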